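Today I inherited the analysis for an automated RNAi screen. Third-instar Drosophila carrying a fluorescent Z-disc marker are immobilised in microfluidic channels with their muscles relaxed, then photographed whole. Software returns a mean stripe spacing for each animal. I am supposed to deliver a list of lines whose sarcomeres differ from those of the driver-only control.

Ordinarily I would rank lines by mean spacing, but that could flag anything that stunts growth, since sarcomeres lengthen as third instars enlarge. Instead I will trace VL3 between its attachments in every animal. Not every lab sees the same size trend, so I will plot spacing against fibre length per line. Before ranking, I will set one shared window, say 400–500 µm, then compare per-animal VL3 means inside it and log exclusions. Tubby carriers go, as their sarcomeres run short. Hits get crawling tests, because underused muscles can develop longer sarcomeres.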